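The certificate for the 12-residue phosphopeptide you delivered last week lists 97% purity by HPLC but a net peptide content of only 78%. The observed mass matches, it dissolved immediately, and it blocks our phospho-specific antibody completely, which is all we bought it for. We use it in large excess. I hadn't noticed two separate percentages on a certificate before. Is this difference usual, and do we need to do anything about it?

Yes, the difference is entirely usual, and you don't need to do anything about it for antibody blocking.

The two figures measure different things. HPLC purity says that the correct peptide accounts for 97% of the peptide material detected. Net peptide content says that 78% of the powder's weight is peptide, with the remainder mostly bound water and counterions, usually trifluoroacetate from purification. Values of about 60–90% are typical.

Each milligram of powder therefore contains about 0.76 mg of your peptide (0.78 × 0.97), so a stock made up by weight is about a quarter below its nominal concentration. That makes no difference at a large excess, as your complete blocking shows. Apply the correction only if you later need an accurate concentration, such as for an affinity measurement.

Carry on as you are, keeping the solution in aliquots at −20 °C and letting any remaining powder reach room temperature before opening so that it stays dry.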